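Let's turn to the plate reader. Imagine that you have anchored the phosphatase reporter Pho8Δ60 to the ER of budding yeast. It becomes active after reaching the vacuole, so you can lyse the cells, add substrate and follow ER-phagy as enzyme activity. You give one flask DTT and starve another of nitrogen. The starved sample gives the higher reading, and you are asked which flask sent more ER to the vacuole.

This signal exists only after a vacuolar protease removes the reporter's propeptide. In that respect it resembles free GFP on a blot. DTT can inhibit vacuolar proteolysis, so the reporter may arrive and stay silent. The flask with the lower reading could even have delivered more ER.

How do we find out? We look at where the ER went. Tag it with GFP, which shines without being cut, and label the vacuole lumen red. Image untreated, DTT-treated and starved cells after equal times, beginning at twelve hours. Remove background, divide green in the vacuole by green in the whole cell, and take away the untreated value. Rank by that increase. The ratio has not been validated, and acidity affects it, so check doubtful cases by electron microscopy.

Could we count autophagosomes instead? In fission yeast we could, by blocking fusion and scoring those with membrane cargo. But budding yeast given DTT takes ER whorls straight into the vacuole, even without Atg7 or Atg8. We would shortchange DTT a second time.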